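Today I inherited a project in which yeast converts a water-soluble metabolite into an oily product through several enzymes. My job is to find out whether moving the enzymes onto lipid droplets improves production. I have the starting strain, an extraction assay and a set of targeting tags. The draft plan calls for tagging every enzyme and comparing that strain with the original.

A quick answer from those two strains could dismiss targeting when one anchor would have worked well. Droplet surface is limited, and tagged enzymes apparently crowd each other off it. I will therefore tag one enzyme per strain, beginning with the one that uses the most hydrophobic substrate, in both inward and outward orientations. The first enzyme, facing outward, comes next. Then I will pair the successful fusions. Other groups do not always see a penalty, so I need to test whether each pair beats my strongest single fusion.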